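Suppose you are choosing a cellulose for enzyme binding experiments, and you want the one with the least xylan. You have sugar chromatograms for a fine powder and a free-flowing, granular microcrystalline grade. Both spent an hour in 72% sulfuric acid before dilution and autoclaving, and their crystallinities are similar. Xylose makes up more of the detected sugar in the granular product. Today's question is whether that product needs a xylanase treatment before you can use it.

These peaks come only from material that the acid managed to dissolve. Concentrated acid swells the cellulose, and hot dilute acid finishes releasing its sugars. In some coarse agglomerates, an hour leaves cellulose behind even though the xylan has given up its xylose. Your denominator shrinks, and you may end up treating an excess of xylan that does not exist. Crystallinity will scarcely warn you.

So before ordering enzyme, ball-mill and dry the granular powder. Swell portions for one hour and for four hours at room temperature, with an easily hydrolysed cellulose as a control. Dilute and autoclave as before, including recovery standards. Convert the corrected sugar masses to polymer, multiplying hexoses by 0.90 and pentoses by 0.88, and divide by the dry mass you weighed.

Does glucose climb while xylose and mannose hold still? Then the short swell misled you. Does xylose fall? That signals degradation. Do check, because four hours is only a lightly tested starting point. Report any missing mass, and base your xylanase decision on xylan per gram of powder.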